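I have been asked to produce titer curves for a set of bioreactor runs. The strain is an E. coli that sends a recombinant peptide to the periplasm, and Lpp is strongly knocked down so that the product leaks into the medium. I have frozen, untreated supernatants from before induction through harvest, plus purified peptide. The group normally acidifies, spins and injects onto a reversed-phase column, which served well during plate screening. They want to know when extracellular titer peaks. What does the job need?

An HPLC peak arises only from peptide that stays in solution after acidification and clarification. Strongly Lpp-depleted cells in reactors shed outer membrane vesicles, which probably enclose the product and resist acid, so I could discard nearly all of it. Success in plates does not rule this out. Neither would a spike, because added standard is already free.

I will therefore begin with a gel. I will heat whole supernatant in SDS sample buffer, without acid, filtration or ultracentrifugation, and run several dilutions on a Tricine gel beside a purified peptide series. The preinduction sample will expose comigrating host proteins. After Coomassie staining, I will measure the intact band within the standards' linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

Enclosure is an inference from one peptide in one host, so I should test my own case by running early, middle and late samples both ways. HPLC takes over only if it agrees within replicate error throughout. Otherwise, my curves will come from the gel.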